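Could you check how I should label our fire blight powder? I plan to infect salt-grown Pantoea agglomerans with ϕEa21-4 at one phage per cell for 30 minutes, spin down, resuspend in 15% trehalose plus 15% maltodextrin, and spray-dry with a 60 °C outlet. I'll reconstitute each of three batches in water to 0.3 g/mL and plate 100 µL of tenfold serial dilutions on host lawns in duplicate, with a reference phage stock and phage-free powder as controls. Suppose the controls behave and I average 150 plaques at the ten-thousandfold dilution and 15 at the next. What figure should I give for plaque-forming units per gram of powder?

The calculation depends on each plaque representing one infective unit from the powder, so it is worth considering whether the trehalose and maltodextrin could suppress plaques. At 0.3 g/mL, they might slow the carrier's growth or phage infection through osmotic stress and viscosity. However, your counted dilution contains at most 30 µg/mL of powder, or 3 µg per plate, which is far too little to affect a lawn. Inhibition on the plate should also ease with dilution, giving disproportionately more plaques at the next step. Your fall from 150 to 15 shows no sign of that.

The other consideration is what forms a plaque. A surviving infected Pantoea cell gives one plaque, just as a free phage does, however many progeny it releases. Both legitimately count as plaque-forming units. If the suspension stood long enough for cells to recover and burst, the count could rise, but diluting and plating promptly should keep that small.

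So 150 plaques in 0.1 mL at a ten-thousandfold dilution gives 1.5 × 10^7 PFU/mL, and the next dilution agrees. Dividing by 0.3 g/mL gives the figure for your label: 5 × 10^7 PFU per gram of powder. I would describe it as including both free phage and infected carrier cells, measured immediately after reconstitution, and add the assay date.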